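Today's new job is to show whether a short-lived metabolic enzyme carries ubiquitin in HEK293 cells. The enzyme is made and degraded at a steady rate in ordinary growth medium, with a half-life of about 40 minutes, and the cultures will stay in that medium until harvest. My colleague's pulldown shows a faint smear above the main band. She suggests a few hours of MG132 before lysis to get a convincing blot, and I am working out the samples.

Could the inhibitor work against me? That can happen when cells receive a proteasome or p97 inhibitor first and must then mount a rapid burst of ubiquitylation, as after UV. Free ubiquitin has probably run low by the time the stimulus comes. Findings on that vary between labs, so it needs checking against vehicle in any such experiment.

Here, though, there is no stimulus and no burst to miss. This enzyme turns over constantly. If ubiquitin drives that turnover, conjugates are already forming when the drug goes in, and blocking their destruction should enrich them. My colleague's plan is the right one.

I'll treat parallel dishes with 10 µM MG132 or DMSO for three hours, lyse in hot SDS, dilute into buffer containing N-ethylmaleimide and immunoprecipitate the enzyme. Denaturing first keeps ubiquitylated binding partners out of the result, and a control IgG will show the background. Then I'll blot for ubiquitin and for the enzyme, divide one by the other, and check that the ratio rises over DMSO.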